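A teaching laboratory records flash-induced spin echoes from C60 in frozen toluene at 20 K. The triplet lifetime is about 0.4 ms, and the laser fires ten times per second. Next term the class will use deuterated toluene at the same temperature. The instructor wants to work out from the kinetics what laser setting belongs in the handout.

Keep the laser at 10 Hz. Triplets disappear through parallel routes, so dN/dt = −(k_intrinsic + k_matrix)N, and 1/τ is the sum of those rates. If solvent deuteration removes Δk, then τ_D = τ_H/(1 − τ_HΔk). With Δk around 1 s⁻¹, this matters for triplets lasting a tenth of a second or more, even hydrogen-free ones. Here τ_H is 0.4 ms, making the change roughly 0.04%. Survival between flashes is exp[−1/(fτ)], or about exp(−250), in either solvent. The existing lifetime therefore serves perfectly well for the handout.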